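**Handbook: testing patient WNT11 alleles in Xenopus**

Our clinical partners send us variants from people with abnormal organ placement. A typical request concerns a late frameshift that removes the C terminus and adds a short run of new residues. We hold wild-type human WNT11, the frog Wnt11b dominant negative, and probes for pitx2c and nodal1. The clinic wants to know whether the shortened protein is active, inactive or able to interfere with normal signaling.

1. Clone the variant with tail-deleted and tail-corrected versions. These separate length from composition, since a foreign tail can largely abolish activity.
2. Build nearby clean truncations too, including stops after 283 and 271. This step matters most, because copying the frog endpoint alone (283) gives a weak benchmark. The earlier stop helps the human inhibitor despite removing a conserved cysteine, whereas equivalent shortening harms the frog one.
3. Inject equal mRNA amounts dorsally into siblings. Include wild-type ligand and the frog inhibitor to define both directions of effect.
4. Blot an epitope common to the human constructs. Calculate (band/loading control) divided by the wild-type ratio, because weak activity may reflect scarce protein.
5. Classify pitx2c as left, right, bilateral or absent. Inhibition raises the absent class and overactivation mainly raises the bilateral class, so pooling conceals the mechanism.
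6. Adopt an abundant, inhibitory truncation as the benchmark for the variant. Check for reduced organizer nodal1 using plasmid injection, which helps preserve the tissue, and attempt wild-type rescue.
7. Size experiments from each construct's pilot. Evidence covers few endpoints, and 271 is not a proven optimum.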